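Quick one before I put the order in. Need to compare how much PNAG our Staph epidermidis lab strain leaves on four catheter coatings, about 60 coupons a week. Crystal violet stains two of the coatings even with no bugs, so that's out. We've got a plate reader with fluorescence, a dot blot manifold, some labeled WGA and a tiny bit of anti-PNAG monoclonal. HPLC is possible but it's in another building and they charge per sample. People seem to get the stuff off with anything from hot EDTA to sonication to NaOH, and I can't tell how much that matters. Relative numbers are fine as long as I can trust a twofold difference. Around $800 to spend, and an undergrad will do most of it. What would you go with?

I'd use hot EDTA extraction and a WGA dot blot, saving the monoclonal for validation. Extraction does matter: NaOH removes acetyl groups that WGA needs, and sonication tends to vary between operators.

1. Rinse the coupons gently in PBS and move them to screw-cap tubes. Cover with a fixed, minimal volume of 0.5 M EDTA, pH 8, boil for 5 minutes, vortex and spin.
2. Treat the supernatant with proteinase K at about 1 mg/mL for an hour at 37 °C, then boil for 10 minutes to inactivate it.
3. Load 100 µL of three or four dilutions in TBS onto nitrocellulose. On every membrane, include a twofold series of one pooled extract, frozen in single-use aliquots.
4. Block with 3% BSA, since milk glycoproteins bind WGA. Probe at about 1 µg/mL for an hour and wash well in TBS-Tween.
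5. Read unsaturated dots against the standard and report relative units per coupon area. Four to six coupons per coating in three independent experiments should usually resolve twofold.

Use the first week for three checks. Extract sterile coupons of each coating, with and without added standard, to catch background and signal loss. Extract some colonized coupons twice, and pool both rounds routinely if any coating releases over about 20% in the second. Finally, compare a dozen extracts with the monoclonal, because WGA can also bind peptidoglycan and teichoic acids. Dispersin B digestion of a diluted extract, adjusted to about pH 6, should remove most of the signal. If it doesn't, put the remaining money into antibody.

Order nitrocellulose, proteinase K, BSA and dispersin B, which should fit your budget. If your WGA is fluorescent and you have no membrane imager, add WGA-HRP and a precipitating substrate so you can use an office scanner. I'd skip HPLC, since cell wall glucosamine also contributes after hydrolysis.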